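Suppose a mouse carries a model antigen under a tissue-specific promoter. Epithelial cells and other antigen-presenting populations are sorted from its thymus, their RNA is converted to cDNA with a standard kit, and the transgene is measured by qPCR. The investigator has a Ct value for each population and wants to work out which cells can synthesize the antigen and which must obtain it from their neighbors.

Let a population contain S sense copies and A antisense copies. Only S encodes the antigen. Random primers copy both, as does oligo-dT when both are polyadenylated, and PCR makes identical products from them. Assuming similar efficiencies, the measured quantity is T = S + A.

If T is undetectable, both terms are below detection. If T is positive, S can lie anywhere between zero and T. This may explain why RIP-mOVA appears positive across antigen-presenting subsets, including dendritic cells, while RIP-OVAhi is positive only in mature medullary epithelium. Neither the promoter nor a tolerance experiment supplies S, so each line needs measuring.

Separating the terms requires choosing the strand during reverse transcription. The reverse primer binds sense RNA, giving R copies by standard curve. The forward primer binds antisense RNA, giving F. Enzyme without primer gives the self-primed background, B. Therefore:

S ≈ R − B, and A ≈ F − B.

Report S and S/(S+A), using tagged primers if B is substantial. This reasoning does not prove that antisense RNA is responsible, so check sense RNA in situ. Acquisition follows only when cells present antigen while S is undetectable.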